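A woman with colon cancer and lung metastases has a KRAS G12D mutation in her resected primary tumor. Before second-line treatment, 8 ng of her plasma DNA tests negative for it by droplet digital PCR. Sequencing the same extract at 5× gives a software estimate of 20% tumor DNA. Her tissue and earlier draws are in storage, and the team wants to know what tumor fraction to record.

Let f be the tumor fraction and c the share of tumor genomes carrying the mutation. At a diploid heterozygous locus, the allele fraction is a = cf/2. Doubling the PCR detection limit bounds f only if c is near one and the assay works. Her old tissue guarantees neither.

Each nanogram supplies about 300 copies of the locus, so Poisson sampling gives P(no mutants) ≈ exp(−300 × ng × a). With f = 0.20 and c = 1, this is exp(−240). Chance cannot reconcile her results.

Sequencing instead measures depth, which a single-copy gain raises by about f/2. As f shrinks, that shift becomes hard to distinguish from background variation. Estimates from ichorCNA sometimes plateau near 5%, but often fall below 3% or to zero even with tumor present. Why datasets differ is untested, so the floor must be measured. Process healthy plasma excluded from the reference panel and independently established low-burden patient plasma, which can score higher.

If 20% clearly exceeds that floor, record it as plausibly real, with a possible PCR miss. Seek support in matching gains and losses in her tissue and earlier draws, and in her clinical course.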